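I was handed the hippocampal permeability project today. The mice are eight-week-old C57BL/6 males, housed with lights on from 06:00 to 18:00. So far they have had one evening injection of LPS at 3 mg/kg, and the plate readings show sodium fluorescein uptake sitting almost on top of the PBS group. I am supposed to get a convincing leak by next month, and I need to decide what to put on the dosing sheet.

I am tempted by 5 mg/kg, but that risks buying some leak at the price of dead mice. There may be no single dose that is both effective and survivable.

Repeating a smaller one should give steadier leak with hardly any losses. I will put down 2 mg/kg intraperitoneally at 19:00 on Monday and again on Tuesday, under red light, then give fluorescein at 19:00 on Wednesday.

The evidence is thin and labs disagree, so I will first check survival and uptake in a small cohort alongside identically timed PBS controls.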